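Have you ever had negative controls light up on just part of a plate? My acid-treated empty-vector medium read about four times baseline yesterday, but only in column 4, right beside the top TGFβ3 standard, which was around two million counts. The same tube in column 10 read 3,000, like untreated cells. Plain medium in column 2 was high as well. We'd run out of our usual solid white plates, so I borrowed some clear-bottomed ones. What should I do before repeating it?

This looks like light leaking through the clear-bottomed plate. The same tube was at baseline in column 10, and your extra 9,000 counts are only about 0.5% of the top standard. High plain medium in column 2 fits too, assuming the standards were in column 3.

Get solid white plates before repeating, or transfer the lysates into one for reading. Leave an empty column between the standards and the controls or weak samples. If you're stuck with clear bottoms, opaque backing may help, but rely mainly on spacing.

To confirm, put fresh bright lysate and substrate in one well of a borrowed plate and read the empty neighbors. Signal there proves crosstalk. If they stay dark, suspect TGFβ3 carryover, and load the controls first with fresh tips.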